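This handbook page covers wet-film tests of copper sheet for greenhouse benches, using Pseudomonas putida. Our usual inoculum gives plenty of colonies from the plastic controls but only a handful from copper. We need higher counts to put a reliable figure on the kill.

1. Hold pre-culture and exposure fixed. Both dominate in E. coli, where liquid growth makes cells hardier.
2. Concentrate the inoculum a hundredfold, provisionally expecting a hundredfold more survivors. Although copper-binding arithmetic predicts protection, E. coli kill on the metal changes little across 10^5 to 10^9 cfu/mL.
3. Verify this for P. putida, because evidence is sparse, varies between laboratories and may not transfer. Run three densities simultaneously from three independent cultures.
4. Compare log10(control count / copper count) across densities. Adopt the denser inoculum only if the trend's confidence interval excludes an important change.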